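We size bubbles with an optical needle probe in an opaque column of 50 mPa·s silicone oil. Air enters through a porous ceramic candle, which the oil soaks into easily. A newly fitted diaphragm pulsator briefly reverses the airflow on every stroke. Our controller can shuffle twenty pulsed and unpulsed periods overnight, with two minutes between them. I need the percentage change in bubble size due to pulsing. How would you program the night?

Turn off the shuffle and put every unpulsed control first. Reverse strokes probably draw oil into the pores, so later steady bubbles may be a quarter to nearly a half smaller. The change can last half an hour or until the candle is dried. Shuffling would therefore shrink your controls and hide much of the benefit.

Begin with a clean, dry candle, and test the pulsator only with the column valved off. Once the readings stabilize, log a steady block. Follow it with an equally long pulsed block at the same mean outlet flow, again allowing time to settle. Compute 1 − (pulsed mean diameter / initial steady mean diameter), and confirm that the gap is well beyond the drift projected from the first block.

Finish with two hours of steady flow, analyzed separately. This behavior is not established for your equipment, so compare that block's means and histograms with the opening ones. Shuffle on future nights only if the difference is negligible from the start. Otherwise, drain, clean and dry the column and candle between replicates.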